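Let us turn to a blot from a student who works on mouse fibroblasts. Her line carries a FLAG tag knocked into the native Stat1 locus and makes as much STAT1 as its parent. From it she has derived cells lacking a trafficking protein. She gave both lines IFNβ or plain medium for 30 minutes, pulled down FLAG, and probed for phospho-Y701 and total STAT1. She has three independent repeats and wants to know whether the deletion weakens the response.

Before we interpret tagged STAT1, we ask how the cell came to make it. When a transiently transfected plasmid drives STAT1 far above its normal level, Y701 can become phosphorylated without type I interferon signaling, even in cells lacking IFNAR1. Induction then looks too small, and defective cells can pass as healthy. The evidence for this is limited, and other systems stay quiet at rest for reasons nobody has established. That is why people using such plasmids need a pilot with untreated and receptor-knockout cells.

Now, where does her protein come from? It comes from the native gene, in the normal amount. There is no excess STAT1, so she has nothing to titrate and can analyze her blot in the ordinary way.

First, she chooses exposures in which no band is saturated and subtracts the local background from each measurement.

Second, she divides phospho-Y701 by total STAT1 in every lane. This step matters most here, because pull-downs recover different amounts of protein, and poor recovery could otherwise be mistaken for poor signaling.

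Third, within each line, she divides the treated ratio by the untreated ratio to get fold induction. If the resting bands are too faint to measure, she compares the treated ratios directly on the same membrane, since dividing by nearly zero gives an unstable number.

Fourth, she does this separately for each repeat and compares the two lines, showing all three pairs of values.

If the deletion line is consistently lower, she concludes that it has a weaker STAT1 response to IFNβ. If both lines rise alike, she reports no detectable defect at this dose and time. Either way, she can take the bands at face value.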